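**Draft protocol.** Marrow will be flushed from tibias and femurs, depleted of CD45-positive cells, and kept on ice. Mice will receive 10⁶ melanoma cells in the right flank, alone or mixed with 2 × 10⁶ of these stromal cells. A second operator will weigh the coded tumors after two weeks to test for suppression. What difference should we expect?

**Comments.** This treats an abundant dose as the most sensitive test. Where a response weakens with increasing cell number, abundance conceals the activity being sought.

With stroma outnumbering melanoma two to one, you may find no difference and reject cells that work. Suppression can be distinct at one tenth of the tumor cell number, marginal at equality, and undetectable at your dose. This is unexplained and not seen consistently between labs, so test it directly:

1. Leave the melanoma dose at 10⁶ cells.
2. Make 10⁵ stromal cells versus none the primary comparison.
3. Include 10⁶ and 2 × 10⁶ stromal cells, with about twelve mice in every group, to see whether suppression fades.
4. Weigh at two weeks, then confirm the best dose with a new marrow preparation.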